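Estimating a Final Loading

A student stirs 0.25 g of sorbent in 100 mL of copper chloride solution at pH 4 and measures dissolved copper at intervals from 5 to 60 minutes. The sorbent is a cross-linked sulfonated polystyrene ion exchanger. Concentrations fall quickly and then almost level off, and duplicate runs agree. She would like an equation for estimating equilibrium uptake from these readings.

Such data arise as copper leaves the liquid and occupies sites on the solid. Conservation of copper gives the uptake, q = (C₀ − Cₜ)V/m, from the concentration drop, volume V and initial sorbent mass m. If the sites persist, q climbs towards an equilibrium value qₑ.

That premise can fail when the solid transforms. ZIF-8, for instance, may give back a fifth or more of its early copper uptake, so its equilibrium must be read from a late plateau. Accounts of this differ, and anyone using that framework should check with a 24-hour series. Here the solid is sulfonated polystyrene, whose backbone and sites remain intact at pH 4, so the ordinary derivation applies.

Take the empirical pseudo-second-order law, dq/dt = k(qₑ − q)², with rate constant k. Integrating from q = 0 at t = 0 gives 1/(qₑ − q) − 1/qₑ = kt, which rearranges to t/q = 1/(kqₑ²) + t/qₑ.

The student should plot t/q against t, inspect the residuals as for any fit, and report the reciprocal of the slope as her estimate of qₑ.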